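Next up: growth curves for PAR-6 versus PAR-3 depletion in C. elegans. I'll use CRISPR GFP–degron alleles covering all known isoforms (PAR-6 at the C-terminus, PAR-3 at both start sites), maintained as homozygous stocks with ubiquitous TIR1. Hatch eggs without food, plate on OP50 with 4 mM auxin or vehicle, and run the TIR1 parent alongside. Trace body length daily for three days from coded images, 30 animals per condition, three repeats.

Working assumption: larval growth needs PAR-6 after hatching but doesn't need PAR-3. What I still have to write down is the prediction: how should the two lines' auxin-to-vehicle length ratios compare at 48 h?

Auxin lets TIR1 send degron-tagged protein for destruction, typically within an hour or so. Starved hatchlings start together at roughly 0.25 mm, having completed embryogenesis with their PAR proteins present, so the ratio reports what is needed after hatching.

Could the tags themselves impair development? Both proteins are essential in embryos, so viable homozygous stocks argue that the fusions work. Any mild defect is also shared by each line's auxin and vehicle plates, largely cancels in the ratio, and would be visible against the TIR1 parent. It doesn't alter the prediction.

If the assumption holds, the PAR-6 ratio at 48 h should be well below the PAR-3 ratio. At 20 °C, vehicle animals should be around late L4, roughly 0.8–0.9 mm long. Early arrest without PAR-6 would give a ratio of roughly 0.3–0.5, with partial slowing giving a higher value. The PAR-3 ratio should be near 1, matching the parent's, including any slight slowing from auxin itself. Calculate one ratio per line per repeat and compare across the three repeats.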